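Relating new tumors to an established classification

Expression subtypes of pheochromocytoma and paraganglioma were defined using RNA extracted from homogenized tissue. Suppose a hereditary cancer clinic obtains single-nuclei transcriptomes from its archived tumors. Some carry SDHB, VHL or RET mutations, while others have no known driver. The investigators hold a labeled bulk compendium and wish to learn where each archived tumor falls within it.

The central decision is which nuclei should represent a tumor. By default, use only the neoplastic ones. Pooling all nuclei seems to imitate homogenization, yet tissue pieces differ, isolation favors certain nuclei, and cells hold unequal amounts of RNA. Normal nuclei, which range from almost none to most of a sample, can therefore displace a tumor from its subtype.

Distinguish neoplastic nuclei by markers and inferred copy number, excluding even the diploid sustentacular cells within tumor nests. Sum their raw counts by tumor and quantile-normalize to the compendium's log scale. Across tumors of known genotype, calculate for each gene:

offset = mean(observed expression − reference expectation for that genotype)

Subtract this from every new profile. Center the original clustering genes as in the compendium, project into its fixed embedding, and assign the subtype of neighboring samples. When neoplastic nuclei are scarce, resample them and withhold unstable calls.

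Laboratories have had mixed success with this default. Verify it by comparing neoplastic-only and all-nuclei profiles with matched bulk tissue, and inspect subtype markers.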